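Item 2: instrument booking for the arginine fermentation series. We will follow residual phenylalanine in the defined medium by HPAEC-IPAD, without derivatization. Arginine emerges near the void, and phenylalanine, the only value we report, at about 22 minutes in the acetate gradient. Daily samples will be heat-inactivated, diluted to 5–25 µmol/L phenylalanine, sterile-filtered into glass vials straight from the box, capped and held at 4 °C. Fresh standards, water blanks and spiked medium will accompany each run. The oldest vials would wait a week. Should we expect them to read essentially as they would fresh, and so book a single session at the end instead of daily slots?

The stored samples will have spent up to a week against untreated glass, while the standards will be fresh, so any loss in the vial would look like consumption in the fermenter. Spiked medium prepared on the day would not reveal it. Glass carries negatively charged sites that can take up cationic compounds from dilute solution, which would be a reasonable worry for arginine. Phenylalanine has essentially no net charge at ordinary medium pH and little affinity for bare glass, and at 5–25 µmol/L in diluted medium, appreciable adsorption is unlikely.

Material can also move the other way. Unwashed vials may release traces of sodium, silicate and borate, and the detector responds to many organic contaminants. Small amounts of those inorganic species should not affect phenylalanine eluting at 22 minutes in a strong acetate gradient, and disturbances near the void do not touch the reported value. Stray phenylalanine from new vials should be far below the working range, and the water blanks would expose a general contamination problem.

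Continued metabolism would be the most direct route to a low result, but heating deals with enzymes and filtration removes the cells. The vials are not certified sterile, so chance contamination remains possible. Still, a clean, dry vial supplies very few organisms, and a week at 4 °C gives them little opportunity to grow. Phenylalanine itself is chemically stable over that period, caps limit evaporation, and a defined medium should have no substantial peptide pool to release more of it. Heating and filtration are the same whichever day the sample is injected. A single session also puts the whole series on one calibration, avoiding daily differences in electrode response.

The week-old vials should read essentially as they would fresh for phenylalanine. Book one session at the end and keep the preparation as planned.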